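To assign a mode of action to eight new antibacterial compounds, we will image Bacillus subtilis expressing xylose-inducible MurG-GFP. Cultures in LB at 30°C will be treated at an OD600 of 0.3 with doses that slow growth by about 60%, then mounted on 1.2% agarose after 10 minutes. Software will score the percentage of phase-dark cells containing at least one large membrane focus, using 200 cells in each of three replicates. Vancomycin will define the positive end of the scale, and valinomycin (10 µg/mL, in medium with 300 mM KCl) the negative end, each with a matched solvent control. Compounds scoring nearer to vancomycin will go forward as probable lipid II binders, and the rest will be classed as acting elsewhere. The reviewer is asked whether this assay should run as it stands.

The classification depends on the two reference drugs differing in foci because one binds lipid II and the other does not, so I need to see what else separates them.

Valinomycin comes with 300 mM KCl, which could itself affect the membrane, but a solvent control in the same medium would reveal that. Xylose-driven overexpression could produce background foci, which the controls would also show. Scoring only phase-dark cells removes most lysed ones, and 600 cells across three replicates should resolve a large difference. None of these stops me.

Valinomycin in high potassium also collapses the membrane potential, however, and no solvent control accounts for that. MurG is a peripheral membrane protein that favors fluid lipid regions. In B. subtilis, depolarization disturbs MreB and can reorganize those regions into patches within minutes. My supposed negative could therefore produce large MurG foci without binding lipid II, in cells that remain phase-dark. Meanwhile, vancomycin binds its target outside the membrane, and I have no stated evidence that it gathers MurG into large foci within ten minutes. The scale could be compressed or even reversed.

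Would matching growth inhibition protect the unknowns? No, because a 60% slowdown says nothing about whether a compound depolarizes cells. Membrane-active compounds could go forward as lipid II binders while real binders are discarded, and more replicates would only make that error more precise.

I would not run the assay as it stands. I am confident the scale is unvalidated, although foci with valinomycin remain a risk and not an established result. I would first image just the two references and their controls, proceeding only if they separate in the expected direction. I would then measure membrane potential alongside each compound, treating foci in depolarized cells as unassigned and not as evidence of lipid II binding.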